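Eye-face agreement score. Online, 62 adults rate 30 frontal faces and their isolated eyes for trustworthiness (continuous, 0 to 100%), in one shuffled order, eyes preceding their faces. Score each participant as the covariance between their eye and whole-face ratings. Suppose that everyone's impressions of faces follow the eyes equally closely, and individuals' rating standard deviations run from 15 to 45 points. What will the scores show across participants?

Because everyone's impressions follow the eyes equally closely, one might expect similar scores, with any high scorer taken to rely more on the eyes. However, some people use the ends of a scale while others stay near the middle, and covariance retains that difference. It equals the correlation multiplied by the standard deviation of the eye ratings and that of the face ratings.

Take an illustrative correlation of 0.6 for everyone, with each person using a similar spread for both kinds of image. A participant with a standard deviation of 15 scores 0.6 × 15 × 15 = 135, while one with 45 scores 1,215. Shuffling the order or adding faces cannot remove this gap. Scoring each participant by the Pearson correlation would remove it, leaving similar values apart from the sampling noise of 30 pairs, so use that instead.

As specified, the scores will vary about ninefold, and will mainly rank participants by how widely they use the scale, despite identical eye-face agreement.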